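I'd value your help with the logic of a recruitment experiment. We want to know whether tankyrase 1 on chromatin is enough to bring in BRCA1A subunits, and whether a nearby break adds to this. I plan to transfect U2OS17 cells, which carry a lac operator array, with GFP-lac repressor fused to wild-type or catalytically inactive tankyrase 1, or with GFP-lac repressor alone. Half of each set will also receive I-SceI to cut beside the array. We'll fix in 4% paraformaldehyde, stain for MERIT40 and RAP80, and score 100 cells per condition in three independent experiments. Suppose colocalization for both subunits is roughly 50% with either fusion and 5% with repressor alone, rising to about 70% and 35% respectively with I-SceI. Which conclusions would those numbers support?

The lac repressor concentrates its fusion partner at the array, so comparison with repressor alone reveals what tankyrase contributes. I-SceI adds a break, which can recruit BRCA1A through ordinary ubiquitin signalling.

Without cutting, 50% versus 5% supports tethered tankyrase 1 being sufficient to recruit MERIT40 and RAP80 without an induced break. The inactive fusion's equal performance shows that its own catalytic activity is dispensable, consistent with a scaffolding role, although it does not establish direct binding.

With cutting, the rise to 70% shows that a break adds recruitment. Does it also enhance the tankyrase route? The control rises from 5% to 35%, so the break recruits in about 32% of otherwise negative cells. Applying that to the negative half of the fusion cells predicts about 66% from independent routes alone, which is too close to 70% to distinguish with roughly 300 cells per condition.

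Your numbers would support sufficiency, no need for the tethered enzyme's activity, and an added contribution from the break, with no evidence of synergy.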